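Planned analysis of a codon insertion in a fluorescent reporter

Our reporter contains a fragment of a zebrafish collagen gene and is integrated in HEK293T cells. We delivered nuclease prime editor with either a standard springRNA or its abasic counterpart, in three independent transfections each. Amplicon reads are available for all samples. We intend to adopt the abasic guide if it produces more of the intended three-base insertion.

The comparison will proceed as usual. For each transfection, we will divide exact reads by total reads, then report the difference between guides with a confidence interval. An abasic spacer can clean up scaffold read-through without adding exact alleles when editing takes place in zebrafish embryos, where a homology arm is the better remedy. Here only the target sequence comes from fish. Repair happens in cultured human cells, where the spacer can increase exact insertions, so we will adopt the abasic guide if the counts favor it.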